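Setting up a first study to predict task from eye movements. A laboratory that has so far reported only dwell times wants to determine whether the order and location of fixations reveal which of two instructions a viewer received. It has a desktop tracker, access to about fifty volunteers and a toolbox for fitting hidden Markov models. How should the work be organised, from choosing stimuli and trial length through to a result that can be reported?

I would give every volunteer both instructions and test prediction on people the classifier has never seen.

1. Choose instructions likely to move gaze differently, such as memorising a scene and judging its pleasantness, and about 60 scenes with several distinct regions of interest.

2. Show each scene once per person for eight to ten seconds, giving roughly 25 to 30 fixations. Counterbalance scene assignment and block order, and collect responses after viewing.

3. Pilot on six people, aiming for calibration error near half a degree. Then preregister exclusions and analysis, and test the remaining 44.

4. Fit HMMs with two to four states and at least 20 seeded starts. Single trials give noisy fits, so pool training viewers into one model per scene and instruction.

5. Hold out one person at a time and assign each of their trials to the model with the higher likelihood. Keep all tuning within the training data.

6. Compare against dwell times alone, and against models refitted to shuffled fixation order. Beating the latter is your evidence that order matters.

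7. Report accuracy with a confidence interval and a test using at least 1,000 label permutations that respect participants and blocks, refitting each time. Shuffled accuracy should average near 50%, and much higher suggests leakage.

8. Repeat the analysis under at least ten preregistered seeds and report them all, because random starting values can decide whether a weak effect is significant. Your pooled fits may well be stable, but if significance varies, call the result fragile.

If the HMMs prove unstable, transitions between your existing dwell regions are a simpler alternative, especially for stimuli with obvious parts.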